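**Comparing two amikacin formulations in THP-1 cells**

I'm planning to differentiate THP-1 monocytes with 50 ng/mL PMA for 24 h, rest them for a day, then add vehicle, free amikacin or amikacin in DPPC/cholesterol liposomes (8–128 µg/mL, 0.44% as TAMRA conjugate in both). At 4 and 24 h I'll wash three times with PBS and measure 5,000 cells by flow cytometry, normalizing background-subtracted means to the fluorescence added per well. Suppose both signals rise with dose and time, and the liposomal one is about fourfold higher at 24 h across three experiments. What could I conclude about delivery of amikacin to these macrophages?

The cytometer sees only the conjugate, so the comparison depends on whether it travels as amikacin does. TAMRA is a sizeable addition, but the conjugate remains a very polar cation that crosses membranes poorly and should, like free amikacin, enter mainly by slow pinocytosis. Encapsulated conjugate enters when the cell engulfs a liposome, a process governed by the particle and little affected by a trace of labeled cargo.

To create a false fourfold advantage, the tag would have to cut uptake of the free drug to about a quarter. That is unlikely, because fluid-phase uptake is largely indifferent to structure. If anything, a rhodamine adds some membrane binding, which would raise the free signal and narrow the gap. Your normalization also accounts for differences in the fluorescence added.

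You could conclude that both forms accumulate with dose and time, and that liposomes deliver substantially more amikacin to these macrophages, roughly fourfold more at 24 h as measured by the tracer.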